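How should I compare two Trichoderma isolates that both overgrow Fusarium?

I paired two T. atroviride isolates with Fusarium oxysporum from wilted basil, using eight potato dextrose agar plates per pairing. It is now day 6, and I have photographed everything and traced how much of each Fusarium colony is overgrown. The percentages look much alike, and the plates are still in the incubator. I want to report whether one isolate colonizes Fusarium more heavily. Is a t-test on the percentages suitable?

**Best answer**

That test would compare surface spread only. Trichoderma can enter a colony along the agar, underneath the Fusarium, or build a thicker mat over the same area. Your isolates could therefore match in coverage and still differ in colonization. Harvest each whole Fusarium colony and count its Trichoderma DNA copies by absolute qPCR.

1. Keep the photographs and note sporulation. If you can spare a plate per pairing, cut vertical sections through the contact zone to locate the invasion.
2. Collect all mycelium inside the Fusarium outline, including the Trichoderma on top and the layer against the agar. Leave everything outside it. This step matters most, since a plug or light scrape can miss patchy or buried growth.
3. Weigh, freeze and homogenize each harvest separately, then extract DNA from a weighed portion.
4. Choose Trichoderma-specific primers whose target has the same copy number in both isolates, ideally one per genome. Confirm that Fusarium DNA alone gives no signal.
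5. Run the extracts alongside tenfold dilutions of a known standard and fit Cq = a + b × log10(copies). Efficiency, 10^(−1/b) − 1, should be about 90–110%. Dilute the extracts to check for inhibition.
6. Calculate copies per reaction as N = 10^((Cq − a)/b). Copies per colony are N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass).
7. Run your t-test on log10 copies per colony, with one value per plate. A mean difference d is a 10^d-fold change.

Report that total, because Trichoderma's share of the DNA also rises when Fusarium declines. Spores and dead cells contribute copies, and a higher count does not prove parasitism or killing. Evidence on how much photographs miss is thin, and the error depends on the host, so compare both measures on your own plates.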